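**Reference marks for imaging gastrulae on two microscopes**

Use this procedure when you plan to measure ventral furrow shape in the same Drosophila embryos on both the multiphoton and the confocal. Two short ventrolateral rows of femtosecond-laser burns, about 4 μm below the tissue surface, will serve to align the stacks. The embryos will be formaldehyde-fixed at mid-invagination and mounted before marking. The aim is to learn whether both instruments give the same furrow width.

Burn depth matters when living fly epithelium must be held against gastrulation movements, where working experience shows deeper anchors letting go. These embryos are already fixed. Nothing pulls on the marks and they restrain nothing, so mark at the usual depth.

1. Locate the furrow and choose a site on each flank, so that the burns lie outside the region being measured.
2. Focus about 4 μm into the tissue, because landmarks within the specimen will appear in both stacks.
3. Burn the rows at the routine marking dose, making one longer than the other so that left and right are unmistakable.
4. Collect a multiphoton stack containing both rows and the furrow, and record voxel size so that distances can be expressed in micrometres.
5. Image the same volume on the confocal without remounting, which preserves orientation.
6. Align the stacks on the marks using rotation and translation only, since scaling would hide a size difference. Measure width in corresponding sections, and report the paired difference for each embryo.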